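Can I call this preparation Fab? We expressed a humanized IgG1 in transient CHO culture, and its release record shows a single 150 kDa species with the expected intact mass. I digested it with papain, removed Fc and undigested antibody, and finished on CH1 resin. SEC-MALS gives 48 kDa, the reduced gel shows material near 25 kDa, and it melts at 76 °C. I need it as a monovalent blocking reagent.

Yes, you can. Those measurements would be ambiguous if you had made the fragment by co-expressing Fd (VH-CH1) and light chain. Some humanized heavy chains escape retention by the chaperone BiP and are secreted as disulfide-linked homodimers, which resemble Fab in CH1 capture, size, gel pattern and melting temperature.

Your fragment, however, was cut from verified pure IgG. Each arm already contained a heavy chain paired with a light chain, and papain leaves that pairing intact. Report it as Fab, measure its concentration by A280, and proceed with your blocking titration.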